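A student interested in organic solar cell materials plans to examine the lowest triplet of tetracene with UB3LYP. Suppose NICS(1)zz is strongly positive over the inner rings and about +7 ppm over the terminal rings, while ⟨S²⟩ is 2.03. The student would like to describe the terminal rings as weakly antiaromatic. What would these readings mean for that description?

Run UHF at the same geometry and basis before accepting the description, using gauge-including atomic orbitals for both methods.

**1. Why is the positive value insufficient when the spin looks clean?**

In vertical triplet naphthalene and anthracene, UB3LYP exceeds full π-space CASSCF by roughly 10–30 ppm even with ⟨S²⟩ near 2, and anthracene's outer rings change label. That gap need not transfer to tetracene, so it is a reason to check and cannot serve as a correction.

**2. What would a negative UHF value mean?**

It would make the label method-dependent, without proving either method right. A near-zero value from either method means the same. Only clear agreement in sign preserves a label, and the inner rings need this test too.

**3. What should the student then report?**

Give both values, with isotropic NICS(1) as a supplement that cannot itself validate the method. If affordable, add triplet-optimized full π-space CASSCF as a third opinion, matching geometry and basis and using only the orbital shielding. Describe the terminal rings as method-dependent.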